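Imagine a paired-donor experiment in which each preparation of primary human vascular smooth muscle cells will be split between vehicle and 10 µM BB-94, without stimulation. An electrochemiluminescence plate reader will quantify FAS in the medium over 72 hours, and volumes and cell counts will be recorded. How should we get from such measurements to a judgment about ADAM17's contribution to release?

Each reading arises from FAS that leaves cells, persists in the medium and binds the assay antibodies. With concentration C, volume V and cell number N, release per cell is R = CV/N. If medium is replaced, sum CV across collections.

The drug effect within a donor is D = 1 − R(drug)/R(vehicle). Equating D with ADAM17's contribution assumes that the drug removes whatever release depends on that protein. Yet in these cells BB-94 lowers soluble FAS only weakly, while ADAM17 knockdown lowers it. Neither pairing donors nor changing the reader makes that assumption safe.

We therefore need a second quantity, K = 1 − R(knockdown)/R(non-targeting), obtained as follows.

1. Transduce separate cultures with two independent lentiviral ADAM17 shRNAs and a non-targeting control, using one infectious unit per cell and magnetic assistance. Two shRNAs make an off-target explanation less likely.
2. Allow 48 hours of growth, 48 hours in 1.2 µg/ml puromycin and 48 hours of recovery. Confirm depletion by western blot.
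3. Run replicates for another 72 hours beside drug and vehicle controls, matching solvent, feeding and timing.
4. Calculate R from medium, since knockdown does not detectably raise cellular FAS.
5. Measure a known ADAM17 substrate too, and distrust negatives from treatments that fail to suppress it.

If both K values clearly exceed D, the screen understates dependence. If K and D are both substantial, retain ADAM17. If only D is, consider other metalloproteinases, and if neither is, other release routes.

Is this certain to work? No. The procedure is workable, but it has not been shown to outperform inhibitors under matched conditions. Nor can it distinguish unblocked cleavage from an indirect effect on spliced or vesicle-borne FAS, which calls for splice-form, vesicle and rescue tests. Measure K whenever D is small, and keep ADAM17 as a candidate if both shRNAs lower release.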